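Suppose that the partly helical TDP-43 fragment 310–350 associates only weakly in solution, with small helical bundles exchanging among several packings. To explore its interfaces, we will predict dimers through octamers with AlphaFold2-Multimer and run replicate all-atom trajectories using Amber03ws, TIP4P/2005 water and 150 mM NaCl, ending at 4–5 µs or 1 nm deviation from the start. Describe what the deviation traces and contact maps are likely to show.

Each chain begins in a compact predicted bundle, probably more helical and better packed than it usually is in solution. Within nanoseconds, water and thermal motion loosen its ends. Over tens to hundreds of nanoseconds, helices fray, slide and rotate, and over microseconds weakly held chains can leave. Such movement is expected for a weak, exchanging assembly.

A force-field bias in helicity could alter these lifetimes. To change the overall picture, however, it would have to lock the bundles together or melt the helices outright. Amber03ws with TIP4P/2005 was balanced for disordered and partly folded chains, making a modest bias likelier. Comparing monomer helicity with NMR shifts would gauge it.

The stopping rule matters more for interpretation. Mobile tails or a repacked bundle can reach 1 nm without dissociation, and stopped runs cannot show later rebinding. Core deviation and interchain contact counts would distinguish fraying from separation, while maps should be read as contacts near the starting models rather than equilibrium populations.

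The traces should therefore rise quickly by several ångströms, then drift or jump, with many reaching 1 nm well before 4–5 µs and replicates doing so at different times. Dimers should be especially short-lived, while some larger bundles may hold temporary plateaus. Contact maps should show broad, partly occupied patches across roughly residues 320–341, favouring methionines, Trp334, Leu340 and neighbouring alanines, with little persistent contact at the ends. The likely outcome is a recurring hydrophobic surface used in several packings, without a uniquely stable structure or established oligomer size.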